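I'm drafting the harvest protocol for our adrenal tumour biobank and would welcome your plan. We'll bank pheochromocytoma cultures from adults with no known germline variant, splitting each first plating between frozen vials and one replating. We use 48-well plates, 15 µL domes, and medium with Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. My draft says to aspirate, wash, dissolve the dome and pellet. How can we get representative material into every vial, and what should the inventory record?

Change your first two steps, since aspirating and washing can send organoids to waste. In these cultures they emerge outside the dome, while cells inside often shrink into a dense cluster. Vials filled from the dome alone would miss that outside fraction.

Allow five to nine weeks, feeding two or three times weekly from a clear spot and checking the removed medium for organoids. Then harvest as follows.

1. Scan the entire well at 4×, floor and dome. Using a constant size threshold and excluding aggregates present at plating, log outside organoids, inside organoids and clusters separately.
2. Transfer the medium to a collection tube, and add a rinse of the surrounding floor.
3. Dissolve the dome and recover its contents, cluster included.
4. Rescan, and retrieve anything remaining.
5. Dissociate both fractions with Accutase, plus collagenase if needed, and pool before dividing.
6. Replate one share in domes with Y-27632, in 40% conditioned and 60% fresh medium.

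As tumour origin is unconfirmed for either structure, enter the counts as organoids and clusters rather than tumour yield. Fill every vial from the pooled suspension.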